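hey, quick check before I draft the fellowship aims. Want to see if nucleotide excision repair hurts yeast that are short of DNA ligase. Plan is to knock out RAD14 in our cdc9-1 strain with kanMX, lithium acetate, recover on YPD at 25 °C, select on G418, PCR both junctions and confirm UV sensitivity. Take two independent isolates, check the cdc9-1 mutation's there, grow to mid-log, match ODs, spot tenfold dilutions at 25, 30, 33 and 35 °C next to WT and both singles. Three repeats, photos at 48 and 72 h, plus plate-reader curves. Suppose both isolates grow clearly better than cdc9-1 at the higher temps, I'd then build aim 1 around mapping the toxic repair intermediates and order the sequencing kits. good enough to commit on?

The idea makes mechanistic sense, since excision repair creates nicks that ligase must seal. The question is whether better growth would have to come from losing RAD14. A misplaced cassette is unlikely with both junctions confirmed and UV sensitivity checked, and straightforward reversion is covered by rechecking cdc9-1. Unequal inocula shouldn't explain a clear difference across matched dilutions and growth curves, and the rad14 single shows whether the deletion helps on its own.

The weaker point is what else travels with the cells that become your isolates. Ligase-deficient yeast have unstable genomes and can be under selection even at 25 °C. A standard lithium acetate transformation then puts them through a 42 °C heat shock, followed by a single-colony bottleneck. That gives a second-site suppressor, or an extra copy of the chromosome carrying cdc9-1, a chance to become fixed. Either could improve growth at higher temperatures while passing every check you listed, including sequencing the allele.

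Two isolates help, but they may share a suppressor already present in the starting culture, or each acquire the same common change in chromosome number. Your cdc9-1 comparator hasn't been through that history, and repeating the spots only retests the same clones. You could therefore get a reproducible rescue that has nothing to do with repair. Restoring RAD14 separates these explanations, because true suppression should reverse while an unrelated suppressor should keep working.

I'd run the plan with one addition before committing the aim or buying kits. Put RAD14 under its own promoter on a centromeric plasmid into both isolates, alongside empty vector, with cdc9-1 carrying each plasmid for comparison, and spot several transformants of each. If RAD14 restores both UV resistance and the parent's temperature sensitivity while empty vector doesn't, I'd be fairly confident in the interaction and would write toxic intermediates as the hypothesis aim 1 tests. Without that result, the risk of a hitchhiking suppressor is too substantial to build a fellowship on.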